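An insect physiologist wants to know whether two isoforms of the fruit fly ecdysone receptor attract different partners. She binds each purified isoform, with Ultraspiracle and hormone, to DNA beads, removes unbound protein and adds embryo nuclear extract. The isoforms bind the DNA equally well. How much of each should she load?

Write recovery above background as R = B × f, where B is retained receptor and f is coactivator captured per receptor. Loading more can raise B but lower f, perhaps because receptor released into the extract competes for coactivator. Thus R can fall, even below DNA capacity with unbound protein removed. Equal binding says nothing about f, so optima may differ several-fold.

Evidence for this decline is limited, so measure R. Run twofold dilutions of each isoform through the entire pulldown, blot a known shared coactivator, and subtract the receptor-free signal. Give each isoform its lowest near-maximal input.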